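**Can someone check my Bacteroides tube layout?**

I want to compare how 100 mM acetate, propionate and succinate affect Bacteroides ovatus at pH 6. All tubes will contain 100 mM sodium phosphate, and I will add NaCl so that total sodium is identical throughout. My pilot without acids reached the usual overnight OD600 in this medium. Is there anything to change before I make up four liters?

**Best answer**

Yes, split that batch across several phosphate concentrations. Phosphate that cells tolerate alone can make a mild acid look severely inhibitory, and your pilot never combined the two.

Prepare each acid and a no-acid control with 0, 10, 50 and 100 mM phosphate. Adjust the finished media to pH 6, include blanks, and inoculate from three independent cultures. Check pH after sterilization and gassing, and again at harvest.

Drop the sodium top-up, which might itself deepen inhibition. It also leaves ionic strength unequal. That is I = ½Σcz², summed over every ion's molarity c and charge z. Your sodium succinate adds about 0.25 M, against 0.10 M for acetate. Make separate NaCl controls matching those values.

Express blank-corrected OD relative to the no-acid control with the same phosphate, and test the interaction with `OD ~ acid * buffer`. Use the lowest level that limits drift to 0.2–0.3 units, checking that adjacent levels agree. If they differ, report each with its final pH.

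The evidence is limited, and ionic strength is only a suspected cause. You can probe it by testing the acid with NaCl replacing phosphate at equal ionic strength.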